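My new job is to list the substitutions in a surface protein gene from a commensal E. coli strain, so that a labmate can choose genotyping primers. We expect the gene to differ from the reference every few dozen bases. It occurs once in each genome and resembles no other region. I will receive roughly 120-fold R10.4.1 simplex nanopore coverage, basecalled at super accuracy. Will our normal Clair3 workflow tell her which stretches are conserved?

Closely spaced SNPs in E. coli remind me of the ATCC 25922 problem, so I should get its conditions straight. There, Clair3 and most other callers lose true variants in two long, similar repeats that are also densely different from the reference. A gap between calls in such a region can look conserved when it isn't. That is why declaring a repeat copy identical takes ample matching reads tied to its unique flanks.

My gene has the dense variation, but it is present only once and nothing else in the genome looks like it. There is no question of which copy a read represents. With deep super-accuracy reads, Clair3's standard calls remain appropriate in single-copy sequence even when variants are crowded together. I therefore have no reason to add a flank-anchored recount or a second caller.

I will align to the full reference, run Clair3 with the model for our reads and apply our usual quality and coverage filters. Then I will extract the gene's variants and send her the conserved stretches for primer selection.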